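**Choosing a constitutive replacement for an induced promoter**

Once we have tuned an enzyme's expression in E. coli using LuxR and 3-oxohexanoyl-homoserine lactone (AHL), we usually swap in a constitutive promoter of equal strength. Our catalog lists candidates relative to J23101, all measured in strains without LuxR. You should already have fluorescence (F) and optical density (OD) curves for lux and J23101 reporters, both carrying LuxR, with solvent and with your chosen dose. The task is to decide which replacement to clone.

1. Confirm that the two reporters share their backbone, fluorescent protein, ribosome binding site, promoter junction and LuxR placement, because these can all affect output.
2. Subtract backgrounds and average S = (dF/dt)/OD over exponential growth. This measures production instead of accumulated protein.
3. Set your target to S(lux, chosen dose)/S(J23101, solvent). This step matters most, because LuxR with AHL can repress J23101. If the dosed reference lost half its activity, dividing by it would lead you to clone a promoter twice as strong as you need.
4. Use the dosed J23101 culture only to estimate the loss, r = 1 − S(dosed)/S(solvent). The evidence comes from a narrow range of conditions, and healthy growth does not exclude repression, so you need your own value.
5. Choose the catalog entry nearest the target. If the finished strain will still contain LuxR and encounter AHL, test the candidate under those conditions, since J23102 and J23104 can also be repressed.
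6. Record the reference's LuxR and AHL status so that others can reproduce your choice.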